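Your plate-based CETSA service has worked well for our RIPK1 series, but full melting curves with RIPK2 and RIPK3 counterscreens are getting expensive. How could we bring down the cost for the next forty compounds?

The biggest saving would come from replacing full melting curves with single-temperature measurements, and counterscreening only the compounds that earn it. Your existing RIPK1 curves should let us choose a temperature where about 20% of the protein remains soluble with vehicle and stabilized samples are clearly separated.

I'd also drop the RIPK3 CETSA unless a reference compound reproducibly shifts it in your cells. Even the standard inhibitor GSK′872 generally leaves endogenous RIPK3 unshifted, so a dual inhibitor could look selective. Use an activity or competition binding assay on purified RIPK3 with GSK′872 as the control, and include any earlier leads cleared by CETSA alone.

I'd first screen all forty against RIPK1 at two concentrations in duplicate, say 0.1 and 1 µM, adjusted to the potency of your series. That takes 160 wells. The best ten or so would get an eight-point isothermal dose response in duplicate, another 160 wells. Those ten would then go against RIPK2 at its own screening temperature and purified RIPK3, both at 1 and 10 µM, adding 80 wells. That totals 400 before controls, compared with 2,400 for duplicate ten-temperature curves on all three targets. The price won't fall in exact proportion because setup costs remain, so ask us to quote by stage and send the compounds as one batch.

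I'd keep the duplicates, along with vehicle and a reference compound on every plate. Including two or three compounds from the earlier set will also connect the new rankings to your old data, which matters because isothermal potencies depend on the heating conditions.

The main tradeoff is that a single temperature can miss a small shift, and some binders don't stabilize at all. A flat RIPK2 counterscreen is therefore only provisional evidence of selectivity, so confirm your two or three finalists with full curves and an activity assay.

If selectivity is the main thing you're optimizing, run all forty through biochemical RIPK2 and RIPK3 assays first, which is usually cheaper, and send us the clean ones. If you already have cellular potency data, you can skip our first stage and go straight to dose responses. And if these are close analogues of a consistently selective scaffold, counterscreening a couple of representatives per subseries should be enough until you pick finalists.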